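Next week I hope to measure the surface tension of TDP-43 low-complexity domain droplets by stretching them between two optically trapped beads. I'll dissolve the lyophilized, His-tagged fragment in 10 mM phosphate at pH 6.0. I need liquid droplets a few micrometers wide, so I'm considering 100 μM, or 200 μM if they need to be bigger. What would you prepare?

Go lower. In your preparation, 40 μM gives fusing droplets of the size you need, while 100 μM gives submicrometer droplets that do not fuse. At 200 μM, the sample turns clearer and still lacks obvious fusion, so cloudiness cannot tell you which way to adjust. Choose by size and fusion under the microscope, and if a sample seems clear or its droplets won't merge, image a more dilute one before adding protein. For next week, prepare 40 μM, confirm fusion after 5 min at 25 °C, and load that into the tweezers.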